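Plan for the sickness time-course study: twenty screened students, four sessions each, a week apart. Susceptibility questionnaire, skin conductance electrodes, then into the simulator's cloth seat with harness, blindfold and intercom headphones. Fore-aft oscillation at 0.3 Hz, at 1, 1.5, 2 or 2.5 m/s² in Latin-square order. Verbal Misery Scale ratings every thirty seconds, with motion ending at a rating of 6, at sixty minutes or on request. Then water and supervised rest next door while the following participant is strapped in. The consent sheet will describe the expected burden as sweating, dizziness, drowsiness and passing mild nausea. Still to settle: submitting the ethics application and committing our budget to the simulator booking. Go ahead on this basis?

The motion itself looks feasible. At 0.3 Hz, a peak acceleration of 2.5 m/s² needs roughly 1.4 metres of total travel, which a long-stroke simulator can supply. Habituation could carry over between visits, but weekly spacing limits it and the Latin square spreads it across intensities. Some gentle sessions may reach sixty minutes without nausea, but they still yield a time course.

The harder question is whether stopping at 6 keeps the burden mild. That rating already means slight nausea. Early symptoms can build over many minutes, yet the climb from nausea to vomiting can take a minute or less. Someone who reports 5 receives nine more cycles before the next prompt, plus a few while the platform stops, and symptoms can keep rising afterwards. Stopping on request helps, but people can misjudge how close they are, and screening predicts this only loosely.

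You have eighty sessions, near the most provocative frequency, designed to bring people to nausea. As a rough illustration, if half reach 6 and one in twenty of those overshoots, you would expect two vomiting episodes. Even at one in fifty, the chance of at least one is about even.

That person could be harnessed and blindfolded on an absorbent seat. Cloth takes hours to wash and dry, while your changeover appears to take minutes. Lingering odour could heighten nausea in later participants, distorting their time courses or costing you booked sessions. The participant would also have consented only to passing mild nausea.

I would make two changes before submitting and booking, since I am fairly confident that vomiting is a foreseeable risk, though unsure of its rate. First, state in the application and consent sheet that strong nausea and vomiting are possible and that symptoms may last for hours. Second, prepare the sessions for it, with a sick bag in hand, an attendant ready to release the blindfold and harness, a waterproof seat cover, and cleaning time in the booking.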